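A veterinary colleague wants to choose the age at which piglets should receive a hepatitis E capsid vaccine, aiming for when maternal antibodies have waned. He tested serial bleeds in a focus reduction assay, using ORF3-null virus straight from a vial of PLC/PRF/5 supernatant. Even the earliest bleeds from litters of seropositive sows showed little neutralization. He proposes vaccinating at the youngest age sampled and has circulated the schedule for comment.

Strip the assay virus with 1% sodium deoxycholate for 2 hours at 37°C and remeasure the sera before choosing any age. Losing ORF3 does not stop PLC/PRF/5 cells from releasing abundant membrane-covered particles. Maternal anti-capsid antibodies could therefore be plentiful yet invisible in his assay, and his schedule might place vaccination just when they are most likely to interfere.

After treatment, retain the virus in a 50 kDa polyethersulfone unit spun at about 3,300 × g for 10 minutes. Check processed virus-free medium for toxicity, and determine the new infectious titer. This behavior is documented for only one strain, so first compare stripped and mock-treated virus using known positive and negative sera.

Then test fourfold dilutions of every bleed, starting with about 100 focus-forming units per well. Plot the logarithm of the 50% titer against age and estimate the decline from those values. That curve can suggest candidate vaccination ages, but it cannot show how long piglets are protected against enveloped virus in their blood.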